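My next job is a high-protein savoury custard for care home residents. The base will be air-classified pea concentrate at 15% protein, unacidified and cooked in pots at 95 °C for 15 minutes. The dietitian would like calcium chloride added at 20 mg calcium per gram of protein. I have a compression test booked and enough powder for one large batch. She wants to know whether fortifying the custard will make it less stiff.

I should expect the fortified custard to give a lower compression hardness with no clear change in G′, the small-strain storage modulus. That is how calcium chloride behaves in this sort of pea gel, so my booked test alone would suggest a loss of stiffness that the modulus doesn't show.

I need rheometer time too. I'll split the batch, cook replicate pots with and without calcium, and read G′ at 1 rad/s inside the linear strain range. Matching pots get compressed, and others get cut open and photographed.

Why would it soften? Calcium may thicken the cold mix into a weak gel that holds bubbles, which heating then merges into voids. Or calcium and the accompanying pH drop could build a coarse, brittle network. Either would fit, and my photographs won't choose between them. Nor does my answer to her depend on choosing.

If hardness is down and G′ holds, I'll tell her the custard is softer under compression, with no clear loss of small-strain stiffness.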